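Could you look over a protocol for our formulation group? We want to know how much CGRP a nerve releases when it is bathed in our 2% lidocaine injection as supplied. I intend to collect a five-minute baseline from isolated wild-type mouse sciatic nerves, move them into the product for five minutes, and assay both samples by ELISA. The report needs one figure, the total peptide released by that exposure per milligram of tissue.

Your design fits your question. A 2% solution is well above 30 mM, so it would be a poor choice for asking whether TRPA1 or TRPV1 is involved. At 30 mM, lidocaine already releases CGRP without either channel, which hides knockouts, and that work calls for 10 mM. But you want total release from the product, so peptide counts whichever route it takes. Diluting would measure a different exposure. Check that the ELISA reads standards correctly in the formulation, then apply it undiluted, subtract each nerve's baseline, and divide by tissue weight.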